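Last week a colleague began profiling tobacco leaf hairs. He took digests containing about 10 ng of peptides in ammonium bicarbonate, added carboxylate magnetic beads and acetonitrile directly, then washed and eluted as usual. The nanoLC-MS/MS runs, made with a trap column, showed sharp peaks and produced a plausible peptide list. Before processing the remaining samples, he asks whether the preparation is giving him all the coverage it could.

Only 10 ng met the beads, with no carrier, so sharp peaks may conceal modest peptide losses. He should first supplement the remaining digests with 0.01–0.1% polyethylene glycol, blending sizes 200, 400, 600, 3000, 4000 and 8000 equally. With his trap, coverage can then exceed that of uncleaned digest.

SDS would be the wrong remedy. Its usable level declines from 5% at 250 ng to about 0.1% here, where 1% leaves only about a quarter of identifications.

Published support is sparse, so he should verify the gain against unprocessed clean digest in triplicate.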